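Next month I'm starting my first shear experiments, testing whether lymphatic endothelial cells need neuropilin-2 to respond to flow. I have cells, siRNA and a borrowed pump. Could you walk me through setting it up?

Get control cells responding to flow first, then add the knockdown.

1. Calibrate the pump by collecting its output, and run it overnight without cells. Add a pulse damper if it's peristaltic.
2. Grow confluent monolayers in fibronectin-coated channel slides. Equilibrate medium and tubing in the incubator overnight to limit bubbles.
3. Pilot 4 dyn/cm² for 24 hours, using the slide manufacturer's flow conversion. Valve biology calls for oscillatory flow instead.
4. Transfect two independent NRP2 siRNAs and a nontargeting control at 10 to 20 nM. Seed slides the next day and start flow at 48 hours, confirming protein loss by blot.
5. Compare alignment and KLF2 and KLF4 induction against static controls in three independent experiments. Feed static channels regularly, since their small volume depletes quickly.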